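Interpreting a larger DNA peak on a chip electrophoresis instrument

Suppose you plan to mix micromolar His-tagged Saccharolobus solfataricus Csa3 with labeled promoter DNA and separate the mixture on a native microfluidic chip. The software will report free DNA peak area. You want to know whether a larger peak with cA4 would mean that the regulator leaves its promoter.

Expect this protein to precipitate with DNA, keeping probe out of the separation. cA4 prevents visible precipitation, so the free peak can grow without loss of soluble complex. Run unrelated DNA of similar length at equal input, with and without cA4. Divide free, complex and any other probe signal by the DNA-only total, counting the shortfall as missing. Then spin the mixtures, check protein and DNA recovery, and measure affinity in cleared solution. Report release only if cA4 raises the promoter Kd beyond replicate error and any effect of a nonbinding analogue.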